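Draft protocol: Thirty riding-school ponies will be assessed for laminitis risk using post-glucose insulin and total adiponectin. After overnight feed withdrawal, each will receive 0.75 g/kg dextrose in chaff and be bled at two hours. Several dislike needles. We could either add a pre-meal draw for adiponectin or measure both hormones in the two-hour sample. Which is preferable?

Comments: Sharing the tube relies on a combined measurement staying steady, and such steadiness can mask movement in one constituent. That matters when the constituent is what gets reported. The high molecular weight form of adiponectin rises by about 20–50% during this test, so it must be drawn beforehand, and its post-test values cannot stand in for resting ones.

This protocol, however, reports total adiponectin itself, which changes little over those two hours and has the better evidence for predicting laminitis. Nothing is being inferred about a fraction, so the extra needle offers little. Take the second option.

1. Give the dextrose meal and record the time.
2. Draw blood once, at two hours.
3. Divide the sample between the insulin and total adiponectin assays.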